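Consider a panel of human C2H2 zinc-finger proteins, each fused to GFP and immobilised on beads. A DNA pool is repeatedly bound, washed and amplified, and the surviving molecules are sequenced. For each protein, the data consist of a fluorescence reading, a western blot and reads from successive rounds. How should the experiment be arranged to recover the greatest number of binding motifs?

Enrichment requires protein that binds DNA selectively. Fluorescence reports folded GFP and a blot reports size, so neither establishes that activity. For N proteins, the expected motif count is N × p, where p depends strongly on how they were made. Take p as roughly a half for wheat germ extract, a sixth for human lysate and a tenth for E. coli translation. Therefore, express in wheat germ first, despite the appeal of the native host, and judge by enrichment. These values are rough, so test them with matched constructs in one batch.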